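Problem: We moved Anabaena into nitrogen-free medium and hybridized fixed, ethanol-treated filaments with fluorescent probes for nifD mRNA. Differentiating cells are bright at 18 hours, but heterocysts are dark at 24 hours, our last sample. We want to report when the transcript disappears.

Extend the series to about 48 hours before reporting any disappearance. Heterocysts can label until roughly 20 hours, go blank near 24 hours, and label again when older. Their new envelope probably resists permeabilization and later becomes leakier.

1. Sample at 8–20, 24 and 48 hours, adding intermediate times because the onset of recovery is unknown.
2. After formaldehyde fixation, use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and another hour at room temperature.
3. Stage cells without looking at the probe signal. Proheterocysts have reduced pigment fluorescence, and mature heterocysts also have thick envelopes in brightfield. Do not assume that late positives are newly formed cells.
4. Report the fraction labeled by stage and time, judged against unprobed cells of matching stage.
5. Test blank samples with a ribosomal RNA probe, and measure nifD independently by RT-qPCR. Missing ribosomal signal points to failed access.

The timings rest on one strain and protocol, and the envelope explanation is inferred, so map your own gap. Late positives may represent only an aging subset.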